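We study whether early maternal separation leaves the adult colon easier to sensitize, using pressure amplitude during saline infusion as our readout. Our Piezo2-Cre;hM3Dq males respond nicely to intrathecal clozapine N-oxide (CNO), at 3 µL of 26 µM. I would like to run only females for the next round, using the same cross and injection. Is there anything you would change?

Switch to Piezo2-Cre mice without the hM3Dq allele, and inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall so that expression is confined to its afferents. In females of your cross, that intrathecal dose causes dyspnea, ordinary systemic doses kill, and lowering them offers no established window. Wait two months, record before and after 2 mg/kg intraperitoneal CNO while monitoring breathing, and verify ganglion labeling. Keep males as positive controls, because females may not sensitize, which alone does not justify extra CNO. Evidence is limited, so pilot this first.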